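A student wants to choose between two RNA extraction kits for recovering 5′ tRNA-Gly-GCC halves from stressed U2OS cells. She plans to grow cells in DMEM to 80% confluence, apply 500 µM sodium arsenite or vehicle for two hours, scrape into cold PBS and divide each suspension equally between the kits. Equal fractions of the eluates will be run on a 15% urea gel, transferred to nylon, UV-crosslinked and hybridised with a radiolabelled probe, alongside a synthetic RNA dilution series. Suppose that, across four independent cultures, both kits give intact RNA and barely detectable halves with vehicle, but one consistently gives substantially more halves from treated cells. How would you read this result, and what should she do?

The band reports RNA of about 30–35 nucleotides that hybridises to the probe, so the question is whether anything besides better recovery could strengthen it. Full-length tRNA and precursors also hybridise, but resolve well above halves on this gel. Modifications and cyclic phosphate ends that bias sequencing matter little here, because detection needs neither ligation nor reverse transcription.

The strongest alternative is that one kit allows cleavage during extraction. Intact bulk RNA does not exclude this, since cutting a small percentage of tRNA could give a strong band. However, general nuclease activity should also produce halves in the vehicle samples, and it does not. Cleavage confined to stressed lysates remains conceivable because arsenite may free angiogenin from its inhibitor (results on this differ between labs), but the denaturing lysis used in standard kits should stop that quickly. Anything generated during scraping is shared, because the suspension is divided afterwards.

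Some halves may exist in cells as nicked tRNAs that separate on denaturation. That would matter for a claim about free fragments, but much less for choosing an extraction kit. Loading equal fractions of eluates from equal inputs correctly measures recovery, whereas equal RNA masses could distort it. The dilution series shows whether the signals are in range, and similar vehicle lanes are unsurprising when both sit near the detection limit. Meanwhile, kits can readily differ in retaining short RNA because their binding and wash conditions differ.

I would read this as better recovery of stress-induced 5′ tRNA-Gly-GCC halves by the higher-signal kit. I am fairly confident, since the risk that extraction created the difference is small. She should go ahead with that kit and use it for both treated and control samples.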